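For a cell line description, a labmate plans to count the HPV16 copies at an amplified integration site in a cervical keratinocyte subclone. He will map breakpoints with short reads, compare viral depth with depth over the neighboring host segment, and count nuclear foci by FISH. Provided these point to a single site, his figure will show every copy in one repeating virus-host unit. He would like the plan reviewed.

That figure could put most of the viral copies in the wrong structure. In related W12 subclones, virus-only tandem arrays coexist with alternating arrays despite one major breakpoint pair, one prominent focus and matching copy numbers. Even a slight excess of virus over flank is compatible with most copies being virus-only. Such arrays may be overlooked because they have only two host junctions and a faint or merged focus, though that explanation is untested.

He should add the following work.

1. Prepare stretched DNA for two-color fiber-FISH. Per 20 µL hybridization, use 200 ng of 8 kb viral probe and 620 ng of 25 kb flanking probe. For viral probe alone, use 500 ng.
2. Counterstain the DNA and score all virus-positive fibers, including those with no flanking signal. Spaced viral signals identify alternating arrays, and long continuous signals identify virus-only arrays.
3. Keep these tallies out of the copy calculation. Fibers often break inside arrays, and the mapped array can hold nearly everything even when roughly a third of positive fibers are virus-only.
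4. Digest DNA from the sequenced passage in two separate reactions. Use an enzyme that does not cut the virus, to reveal episomes, and one that cuts it once, with predicted junction bands clearly different from 7.9 kb.
5. Run a Southern blot with a full-length viral probe and a diluted viral standard. In the single-cutter lane, a genome-length band indicates head-to-tail repeats or episomes.
6. Divide junction-band signal by all viral signal in that lane, then multiply by copies per cell from read depth.

The last step decides the figure. If junction bands carry almost everything, he should assign nearly all copies to the mapped array, allowing for minor virus-only arrays. Otherwise, he should draw only the calculated share there, label it an approximate culture average and list the remainder as unlocated.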